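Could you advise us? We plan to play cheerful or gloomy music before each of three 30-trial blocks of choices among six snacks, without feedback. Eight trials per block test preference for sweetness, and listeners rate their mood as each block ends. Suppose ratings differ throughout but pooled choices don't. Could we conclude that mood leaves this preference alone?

Most people would worry that the mood wears off mid-block, but your closing ratings would answer that. My concern is that you count a third dose as equal to a first. Responses often fade under continued treatment: chilled fruit flies nearly stop making yolk, then resume in the same cold, probably because their dormancy weakens. If your listeners' choices likewise drift back, later blocks will dilute a real effect, and you could wrongly dismiss it.

With film clips, repeated inductions can keep moving ratings while their effect on choices shrinks, so even spreading over three blocks may lose a third to a half of it. For music that is only a suspicion, so pilot it and plot the choice difference by block. Unless it holds steady, put all 24 sweetness trials after the first piece and preregister that contrast.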